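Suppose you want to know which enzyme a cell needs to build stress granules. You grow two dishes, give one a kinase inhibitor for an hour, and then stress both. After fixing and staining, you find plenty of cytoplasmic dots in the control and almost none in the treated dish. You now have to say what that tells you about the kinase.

Stain for HuR before you interpret anything. Do it with the drug alone and with drug plus stress, and divide mean nuclear brightness by mean cytoplasmic brightness in each cell. If that number falls below the vehicle value, your drug has redistributed a nuclear RNA-binding protein.

Why should you care? Think about C16, a PKR inhibitor. Arsenite uses HRI, so your pathway diagram says C16 should do little. Yet an hour's pretreatment at 5 μM can leave almost no granules, with eIF2α just as phosphorylated. What C16 shares with the transcription blocker actinomycin D is that both drive HuR and TIA-1 into the cytoplasm. The idea is that granules form when released mRNA outnumbers the proteins keeping it soluble, and the newcomers restore the balance.

That explanation is unproven, and its support comes from a single cell line. So check yours. Score granules with endogenous YB-1, plot them against the HuR ratio across doses, and measure eIF2α phosphorylation. If HuR moves, deplete the kinase genetically before giving it the credit.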